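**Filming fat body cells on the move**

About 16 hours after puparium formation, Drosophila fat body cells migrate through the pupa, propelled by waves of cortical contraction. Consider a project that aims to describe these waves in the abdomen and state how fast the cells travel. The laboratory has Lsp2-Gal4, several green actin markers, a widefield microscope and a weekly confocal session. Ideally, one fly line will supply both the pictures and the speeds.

Build that line with LifeAct-GFP, which has no significant effect on speed in these cells. Utrophin-GFP slows them and produces thick bundles, internal rings and an unusually stable meshwork. GMA-GFP is more deceptive, because it also alters speed, apparently downwards, without those signs. Neither convincing images nor earlier use in fat body therefore validates a reporter.

To measure any bias, drive nuclear mCherry with and without the reporter. Film about 20 pupae of each genotype by widefield for three hours, keeping region and frame interval identical. For corrected nuclear tracks lasting at least 90 minutes, divide path length by duration and average per pupa. Then calculate:

bias = (reporter speed / control speed) − 1

Base the confidence interval on pupae. Abdominal controls sampled every 90 seconds should move at a little over 2 µm/min. Also confirm normal, rear-peaking waves by confocal imaging every 30 seconds for 20 minutes.

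LifeAct is not proven inert, and expression level may influence this ranking. Recheck after any change of tissue, driver, insertion or fluorophore.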